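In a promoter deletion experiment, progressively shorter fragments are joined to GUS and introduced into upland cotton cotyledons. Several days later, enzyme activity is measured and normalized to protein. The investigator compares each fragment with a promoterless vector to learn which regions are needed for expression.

Net signal is approximately promoter strength multiplied by delivery, so poor delivery mimics an inactive fragment. Taking the customary Agrobacterium strain GV3101 as one, expect about 2.5 from EHA105 and ten from LBA4404. It follows that all constructs should go into LBA4404 when detection is limiting.

Yet promoter strength can itself respond to infection, and both LBA4404 and Silwet L-77 heighten wound-responsive transcription. Where that would confuse interpretation, accept the intermediate signal of EHA105 with 0.01% Tween 20. The multipliers are provisional, so check them by delivering one fragment with each strain.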